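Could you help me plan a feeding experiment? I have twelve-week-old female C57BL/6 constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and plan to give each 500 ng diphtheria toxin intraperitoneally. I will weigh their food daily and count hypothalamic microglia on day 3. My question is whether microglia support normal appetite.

Calling reduced feeding microglial would overlook the lung interstitial macrophages, and some lung monocytes, that this dose also kills. Expect those losses, and count them in extra mice at 24 hours.

Try a 50 ng arm, which loses interstitial macrophages but keeps microglia, although its usefulness as a control remains uncertain. Confirm microglial survival on day 3. If these mice eat less than their controls, microglial loss is unnecessary. An effect exclusive to 500 ng could still originate outside the brain. Measure feeding at both doses against equally dosed receptor-negative littermates.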